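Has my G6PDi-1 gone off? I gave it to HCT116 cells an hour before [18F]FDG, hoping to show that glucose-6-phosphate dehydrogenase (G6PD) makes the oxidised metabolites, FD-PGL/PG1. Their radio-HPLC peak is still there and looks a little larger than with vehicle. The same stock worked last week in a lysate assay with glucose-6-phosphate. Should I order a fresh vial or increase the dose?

People usually validate an inhibitor on glucose-6-phosphate and expect FDG to follow, but that assay cannot predict even the direction of change. Your stock may be fine. Both G6PDi-1 and dehydroepiandrosterone can boost uptake and FD-PGL/PG1, although G6PD knockdown reduces that peak and hexose-6-phosphate dehydrogenase knockdown scarcely moves it.

Retest your lysate with 30 mM FDG-6-phosphate and 0.6 mM NADP+, with and without drug, reading at 340 nm. Above all, silence each enzyme individually, verify by blotting, and see which loss lowers the peak in intact cells. Reports conflict, so confirm this in your line.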